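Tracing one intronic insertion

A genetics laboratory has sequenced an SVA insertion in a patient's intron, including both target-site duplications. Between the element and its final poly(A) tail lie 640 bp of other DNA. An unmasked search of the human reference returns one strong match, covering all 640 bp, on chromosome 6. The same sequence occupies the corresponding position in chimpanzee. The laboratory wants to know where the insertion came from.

Transcription past a parent SVA copies its flank, so the extra DNA records the parent's address. Reading that address can fail in two ways. First, k bases match roughly G/4^k of G positions by chance, so a 9 bp transduction needs comparison with candidate parents. Second, earlier offspring in the reference add hits that must be excluded.

Here k is 640, making chance negligible, and the sole match is ancestral sequence shared with chimpanzee. Ordinary unique mapping therefore suffices. Report a 3′ transduction originating at the chromosome 6 locus.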